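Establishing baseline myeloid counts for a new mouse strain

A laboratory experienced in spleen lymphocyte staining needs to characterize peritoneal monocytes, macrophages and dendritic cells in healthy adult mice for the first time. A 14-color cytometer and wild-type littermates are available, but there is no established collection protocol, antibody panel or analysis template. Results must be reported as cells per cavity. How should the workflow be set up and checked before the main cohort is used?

Run a pilot on four to six wild-type littermates over two days, using a fixed lavage volume and bead-based counts. The main adjustment from spleen work is that macrophages are large, sticky and autofluorescent.

1. Standardize collection. Euthanize with CO2, expose the intact abdominal wall, inject 5 ml of cold PBS with 2 mM EDTA, massage for 30 seconds and withdraw. Record the recovered volume, keep samples on ice in polypropylene, and exclude bloody washes.
2. Count before washing. Stain a measured aliquot with CD45 and a viability dye, then add counting beads. Cells per cavity equals concentration multiplied by the injected volume, assuming even mixing. Multiply this by each subset's fraction of live CD45+ cells.
3. Build the panel. Use fixable viability dye, CD45, CD11b, F4/80, CD102, CD115, MHCII, CD11c, Ly6C, Ly6G, Siglec-F and a CD19/CD3 dump. Fc block, then stain one million cells for 25 minutes on ice, since CD115 is lost with warming. Then fix, permeabilize and stain for RELMα.
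4. Set the controls. Titrate on peritoneal cells, include unstained and single-stained samples, and run fluorescence-minus-one controls for CD115, CD11c, Ly6C and RELMα. Keep dim markers out of FITC and BV510.
5. Draft the template. Gate live CD45+ singlets with generous scatter limits, and remove lymphocytes, neutrophils and eosinophils. Identify F4/80-high CD102+ large macrophages, then CD115+ Ly6C-high monocytes. Divide the remaining F4/80-low MHCII+ cells into CD115+ CD11c-negative small macrophages and CD115-negative CD11c+ DCs. Cells with both markers are a mixture, so split them in each mouse into RELMα+ macrophages and RELMα-negative probable DCs. Backgate to check that the dump has not removed macrophages.
6. Check the results. Expect roughly two to four million cells, over 90% viability, 30 to 50% large macrophages, a few percent small macrophages, around 1% DCs and few monocytes. Abundant neutrophils suggest inflammation or blood. The RELMα split is approximate, so check in both genotypes that CD11c-negative small macrophages stain and CD115-negative DCs do not. If separation is poor, report CD115+ CD11c+ cells separately. Acquire several hundred events in the rarest gate, and aim for duplicate counts within 10 to 15%.

Once both days agree, fix the protocol and use the pilot variation to size the cohort. Match age and sex, and process both genotypes together at the same time of day.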